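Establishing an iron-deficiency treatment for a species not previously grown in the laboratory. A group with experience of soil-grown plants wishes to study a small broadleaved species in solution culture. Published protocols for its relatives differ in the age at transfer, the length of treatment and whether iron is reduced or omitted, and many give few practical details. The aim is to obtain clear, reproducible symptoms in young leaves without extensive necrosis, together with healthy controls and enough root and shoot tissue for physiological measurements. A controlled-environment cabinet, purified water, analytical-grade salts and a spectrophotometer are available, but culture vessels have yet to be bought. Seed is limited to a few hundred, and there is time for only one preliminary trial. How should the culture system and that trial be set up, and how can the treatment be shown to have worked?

I would raise seedlings on complete solution, withdraw iron while they are still small, and use the trial to compare transfer ages and iron levels. Scoring repeatedly gives you treatment length without extra plants.

Buy about 24 opaque polypropylene tubs of 1 to 2 litres, with lids, foam collars and aquarium aeration. Soak them in 0.1 M HCl overnight and rinse with purified water. Use half-strength Hoagland solution with 50 µM Fe-EDTA and 1 mM MES, adjusted to pH 5.8 with KOH and replaced twice weekly. Unless the relatives need otherwise, set 22°C, 16-hour days and 200 to 250 µmol photons per square metre per second, shortening the days if they bolt readily.

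Keep manganese and zinc at full Hoagland strength and avoid crowding. Iron-starved Arabidopsis takes up extra manganese and zinc, which seem to deepen the yellowing, so a smaller supply per plant weakens symptoms. Your species may differ, so add three iron-free tubs of single plants at one transfer age to see whether they yellow more.

Sow about 100 seeds on damp paper, in two batches a week apart, and start them on quarter-strength solution. When the batches have roughly two and four true leaves, transfer each to 0, 2 or 50 µM iron, rinsing the roots and changing the collars, which carry iron over. Three randomised tubs per combination, with four plants each, takes 72 seedlings. The tub is your replicate.

Photograph and score the youngest leaves every two days. Harvest two plants per four-plant tub at clear chlorosis, with matching controls, and the rest five days later, stopping by three weeks. Weigh roots and shoots to see whether you have enough tissue.

Success means interveinal yellowing of young leaves, with roughly half the control chlorophyll in 80% acetone extracts. Support this with root ferric reductase activity, using ferrozine at 562 nm. It usually rises, but can be weak with no iron at all. Finally, resupply iron to a few spare chlorotic plants, since regreening within a week is the best confirmation.

Choose the mildest treatment that works in every tub, and keep its volume per plant in later runs. If omission causes necrosis, use low iron, and if plants remain green at day ten, add 100 to 300 µM ferrozine to one iron-free tub per age.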